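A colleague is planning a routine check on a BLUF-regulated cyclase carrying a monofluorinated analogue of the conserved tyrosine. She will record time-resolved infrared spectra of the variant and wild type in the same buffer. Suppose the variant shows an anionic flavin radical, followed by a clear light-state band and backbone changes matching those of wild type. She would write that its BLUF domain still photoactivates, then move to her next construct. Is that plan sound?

A flash experiment reports what most excited molecules do, so it can miss a rare, long-lived state that builds up under steady light. That matters when a variant seems to stop at the flavin radical and someone proposes to call it inactive. In vitro, the cyclase OaPAC with 2,3-difluorotyrosine at position 6 looks stalled in this way and still works under continuous light. Missing signals therefore call for activity measurements in darkness and sustained illumination.

In reviewing her plan, I would look at what follows the radical. Her supposed spectra contain a clear light-state band, and the backbone responds as it does in wild type. She would be drawing her conclusion from a state she can see, so there is no absent signal to explain.

Her wording also fits the measurement, since it concerns the BLUF domain and makes no claim about turnover. She should overlay the two proteins' spectra at matching late delays and mark the light-state and backbone bands. The plan is sound, and with those spectra she should report photoactivation and move on.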